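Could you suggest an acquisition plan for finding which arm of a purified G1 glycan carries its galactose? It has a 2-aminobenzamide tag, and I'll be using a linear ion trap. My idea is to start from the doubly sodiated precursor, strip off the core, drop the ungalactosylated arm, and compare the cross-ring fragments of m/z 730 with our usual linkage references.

Keep that sequence and add a second in which the ungalactosylated arm leaves first and the core last. For each, fragment m/z 730 and record m/z 670, 640 and 610, the losses of 60, 90 and 120 Da.

What matters most is giving each sequence its own reference. With galactose on the 6-arm, those peaks stand near 5:3.5:1 when the core leaves last, but near 4:6:1 in the order you propose. Against the usual reference alone, a pure 6-arm isomer could therefore pass for a mixture, or even for the 3-arm isomer, since m/z 640 is tallest.

Place the galactose on the 6-arm if you see that switch between the two sequences. Place it on the 3-arm if m/z 640 exceeds each of the other two peaks at least fivefold both times. Should neither description fit, hold off on an assignment, look for fragments sharing the selected mass, and run authentic 6-G1 and 3-G1 before reporting that both are present.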